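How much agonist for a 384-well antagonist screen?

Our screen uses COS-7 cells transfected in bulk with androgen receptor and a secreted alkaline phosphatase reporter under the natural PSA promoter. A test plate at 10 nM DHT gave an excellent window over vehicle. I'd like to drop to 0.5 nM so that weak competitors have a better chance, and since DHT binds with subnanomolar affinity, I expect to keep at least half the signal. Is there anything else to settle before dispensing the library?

You could end up calling the whole library inactive because there was no induction to inhibit. A PSA promoter that works well at 10 nM in COS-7 cells can sit near baseline even at 1 nM. The promoter can impose a much steeper, later rise than binding predicts, and a phosphatase readout does not remove that.

First run vehicle and 0.1, 0.5, 1, 2, 3, 5, 10, 30 and 100 nM DHT in your screening format. For dose c, fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), without fixing n at one. Screen at a dose giving roughly 50 to 80% of the induced response, after verifying its separation from vehicle.

Include a tandem-element reporter, which should respond well around 1 nM. If it does, and PSA responds only higher up, the promoter is the likely limit. If you need low DHT, screen with the tandem construct and confirm hits on PSA.

Not every lab sees this pattern, so let that pilot plate decide.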